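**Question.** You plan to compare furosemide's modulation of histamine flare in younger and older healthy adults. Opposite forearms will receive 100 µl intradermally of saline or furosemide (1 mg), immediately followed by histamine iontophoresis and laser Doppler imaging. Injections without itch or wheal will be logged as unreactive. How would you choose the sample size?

**Model answer.** "Unreactive" is being judged by responses that need more than the activity of interest, so real activity can escape. Similarly, a root's membrane lipid can rise greatly without recruiting its sensor, possibly because it turns over too quickly.

Here vessels might dilate without sensation or swelling, perhaps through weak nerve activation. The study could end up powered to detect injection flare, mislabelled as modulation.

Even without itch or wheal, saline gives about 3 cm² of flare, which this dose can roughly double. Results elsewhere are mixed, so pilot both injections, with and without histamine, in each age group. For each person, calculate (drug with histamine − saline with histamine) − (drug alone − saline alone). Base recruitment on that quantity's standard deviation and the smallest worthwhile age difference.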